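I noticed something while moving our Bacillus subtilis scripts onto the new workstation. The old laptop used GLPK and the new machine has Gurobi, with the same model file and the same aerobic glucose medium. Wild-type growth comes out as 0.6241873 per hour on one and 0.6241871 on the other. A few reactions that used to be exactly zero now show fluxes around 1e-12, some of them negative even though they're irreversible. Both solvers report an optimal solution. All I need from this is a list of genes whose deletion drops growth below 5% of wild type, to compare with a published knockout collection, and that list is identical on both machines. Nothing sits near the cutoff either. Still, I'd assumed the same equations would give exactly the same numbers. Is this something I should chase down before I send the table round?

No, there's nothing to chase, and you can send the table. Solvers use finite-precision arithmetic, take different routes to the optimum and stop once they are within tolerance, typically around 1e-6 to 1e-7. A growth difference of 2e-7 per hour is in keeping with that, and fluxes of 1e-12 are numerical zeros, including the negative ones on irreversible reactions.

Your cutoff is about 0.031 per hour, nothing lies near it, and two independent solvers give the same list, which is a good check in itself.

Round growth rates to three or four decimals, display fluxes smaller than about 1e-9 in magnitude as zero, and note the model version, medium, solver and cutoff with the table. If any script tests for exactly zero, give it a tolerance instead.

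Should you later compare individual fluxes, some may differ substantially between the machines because several flux distributions can give the same optimal growth. That won't affect your gene list either.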